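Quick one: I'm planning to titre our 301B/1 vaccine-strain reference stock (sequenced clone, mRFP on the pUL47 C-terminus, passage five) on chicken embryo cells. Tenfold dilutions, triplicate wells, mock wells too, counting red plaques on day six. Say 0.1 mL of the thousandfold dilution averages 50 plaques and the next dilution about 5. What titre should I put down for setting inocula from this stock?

I start with the arithmetic: 50 plaques divided by 0.1 mL and multiplied by 1,000 gives 5 × 10^5 per mL, and five plaques at the next dilution agrees. Then I ask what those plaques represent. The classical assay was built for free virions that disperse evenly and each start a plaque. But 301B/1 is a serotype 2 Marek's disease vaccine virus, which is strongly cell-associated in culture, so I'm really counting live infected cells that pass virus to the monolayer. Does that break the method? I don't think so, because those same cells are the inoculum, and Marek's vaccines are routinely titred this way. Cell-to-cell spread also keeps plaques discrete. Clumping or settling could distort the count, but the tenfold drop gives no hint of that.

Next I wonder whether the bulky mRFP on pUL47 could slow growth. To change the titre, it would have to leave a substantial share of foci too small or dim to see by day six. A modest defect would mostly shrink plaques without changing their number, and pUL47 is generally dispensable for growth of these viruses in culture, so a severe one seems unlikely. Besides, I'm measuring the tagged stock in order to dose with that same stock, so it needn't match its untagged parent for the number to be useful.

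I'd put down 5 × 10^5 PFU/mL, noting that it is cell-associated virus scored by red plaques on day six. That is 500 PFU per µL, so 1,000 PFU corresponds to 2 µL of stock, delivered as 0.2 mL of a hundredfold dilution, for example. Since the infectivity sits in living cells, I'd thaw and dilute the inocula just as I did for the titration, keep them gently mixed and use them promptly.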